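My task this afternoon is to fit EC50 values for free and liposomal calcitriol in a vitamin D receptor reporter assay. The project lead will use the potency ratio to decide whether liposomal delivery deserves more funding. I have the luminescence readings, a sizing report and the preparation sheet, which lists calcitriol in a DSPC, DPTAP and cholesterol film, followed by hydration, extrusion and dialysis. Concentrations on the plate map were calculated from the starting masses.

That ratio depends on my concentration axis. DSPC formulations of either charge keep only about 2% of their calcitriol, so equally potent drug could appear fifty times weaker despite a normal sizing report. That estimate is too uncertain to use as a correction factor. I will have the stock assayed by reversed-phase chromatography, multiply each liposomal dose by measured over nominal stock concentration, and then fit. Before anyone drops the project, I will recommend swapping DSPC for DOPC, which should retain around 60% in particles of similar size and charge.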